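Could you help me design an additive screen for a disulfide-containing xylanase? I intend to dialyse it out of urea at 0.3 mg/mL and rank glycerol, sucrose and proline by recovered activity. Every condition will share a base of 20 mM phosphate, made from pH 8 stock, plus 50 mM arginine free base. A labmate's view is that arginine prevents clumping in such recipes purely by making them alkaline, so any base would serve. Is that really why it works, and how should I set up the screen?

Your labmate's explanation is possible, but it isn't settled. The free base does take your phosphate to about pH 10–10.5. Hands-on experience with one chitinase is that this alkalinity supplies part of the protection, which is lost on titrating back. That doesn't show that high pH without arginine would do equally well, so keep the arginine in.

Since a routine pH adjustment can matter that much, choose the background for your xylanase before ranking anything. Add arginine to the pH 8 phosphate, writing down the pH before and after. Keep half as it is and bring half back to 8 with HCl. Dialyse matched aliquots against the two, read their turbidity, and measure total xylanase activity. Use an assay buffer strong enough to put both at the same pH, or carryover will distort the comparison.

Take the untitrated version forward if it returns more activity, and otherwise use pH 8. If neither gives useful enzyme, repeat with less protein. Then add glycerol, sucrose or proline to the chosen background, note each final pH, and rank them by total activity against that background alone.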